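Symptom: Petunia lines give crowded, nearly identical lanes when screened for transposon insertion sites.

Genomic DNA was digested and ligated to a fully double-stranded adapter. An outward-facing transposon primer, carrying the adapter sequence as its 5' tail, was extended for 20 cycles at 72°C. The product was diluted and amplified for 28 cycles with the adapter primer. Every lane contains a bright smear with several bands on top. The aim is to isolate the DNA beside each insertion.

Likely cause: Ordinary restriction fragments are amplifying from adapters at both ends, and abundant repeats can produce the bands.

Reamplifying with one tail primer can be selective when unrelated DNA must acquire that tail through two rare primings by a highly degenerate oligo, within very few permissive cycles. Junctions need only one such event and therefore gain an advantage. In this preparation, however, ligase attached a complete primer site to fragments throughout the genome. No rare event stands between those fragments and amplification, and twentyfold linear enrichment at best cannot offset their numbers.

Remedy: Apply the standard measures for adapter PCR.

1. Run the adapter primer on ligated DNA that skipped the extension step. A matching pattern confirms background.
2. Repeat the ligation with a vectorette or splinkerette adapter, whose primer site appears only after extension from the transposon.
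3. Amplify with an untailed transposon primer and the matching adapter primer, then with a nested pair.
4. Sequence the products, keeping those that contain the transposon end beyond the inner primer.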